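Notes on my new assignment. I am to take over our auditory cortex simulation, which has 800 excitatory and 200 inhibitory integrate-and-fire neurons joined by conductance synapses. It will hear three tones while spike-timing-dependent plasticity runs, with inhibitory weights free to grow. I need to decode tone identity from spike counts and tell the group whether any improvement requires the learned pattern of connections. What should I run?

Most people would start by freezing the trained weights and shuffling them. That can take decoding all the way to chance, below the untrained network, and it looks persuasive. But in easy three-stimulus tasks with inputs that strongly favor plasticity, a random network given the same strengthened inhibition gets nearly the full improvement. Breaking my trained network would not establish that the improvement needed its wiring.

Why the shuffle fails is an open question. It might leave heavily driven cells with too little inhibition, or the weights might work only while plasticity keeps adjusting them. Neither idea has been tested, and I can do my job without choosing.

First, I need g, inhibitory strength divided by excitatory strength, at the start and end of training. For each strength I will multiply mean peak conductance, learned weights included, by decay time and by the absolute distance between the resting and reversal potentials.

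Second comes the run that matters most. I will sample new weights from the original distribution, multiply the inhibitory ones by final g over initial g, and never turn plasticity on. If g were to go from 4 to 12, I would triple them.

Third, the initial, trained and matched networks will all hear the same tone inputs. Each gets its own newly fitted decoder, tested on held-out trials, over several seeds.

Then I compare gains. Should the matched network lag badly, I will also match each connection type's mean strength and the rates, irregularity and synchrony during the tones. Anything still left over could reflect weight arrangement, weight distribution or continuing plasticity.

Should it recover most of the gain, that won't explain how the trained network operates, but it will answer the group's question. I will tell them that the recovered part does not require learned connections.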